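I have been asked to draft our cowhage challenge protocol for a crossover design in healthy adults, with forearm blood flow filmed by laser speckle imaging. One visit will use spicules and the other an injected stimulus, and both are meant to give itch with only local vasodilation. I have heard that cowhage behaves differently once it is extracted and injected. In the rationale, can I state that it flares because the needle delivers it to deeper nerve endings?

No, I can offer depth only as a candidate. An injection might instead spread more active material across more endings, with depth playing no part.

The effect itself I can state outright. In healthy adult forearm skin, cowhage spicules dilate vessels over about 1 cm². Injected extract flares over some ten times that area and is more often painful. I can also write that widespread flare depends on mechano-insensitive C-fibres, and that recruitment of some of them is the leading explanation for the extract's flare.

That rules out the extract for my injection visit. Chloroquine is no substitute, since it also flares widely when injected. These are the steps I need.

1. I will apply cowhage only at the spicule visit, where it itches about as reliably as the extract would.
2. For the other visit, I will prepare BAM8-22 at 0.04 mg/mL in sterile synthetic interstitial fluid at pH 7.4. β-Alanine at 8.9 mg/mL would also serve.
3. I will inject 50 µL intracutaneously, with separate volar sites for vehicle and histamine, leaving 10 minutes between injections. Vehicle shows the effect of injecting, and histamine shows that the camera detects flare.
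4. I will collect separate 0–10 itch and pain ratings every 10 seconds for 6 minutes, expecting mild itch in about four fifths of people and mild pain in about two thirds.
5. I will measure the area of raised flow against baseline at 1.5 and 3.5 minutes, adding a later measurement if we make claims about later times.
6. I will start with a cutoff of about 1 cm² and inspect each trial, since local responses, including BAM8-22's small erythema, can slightly exceed it.

My rationale will read, "Cowhage is restricted to spicules because injected extract produces widespread flare, probably through mechano-insensitive C-fibres." The injection visit will use BAM8-22.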